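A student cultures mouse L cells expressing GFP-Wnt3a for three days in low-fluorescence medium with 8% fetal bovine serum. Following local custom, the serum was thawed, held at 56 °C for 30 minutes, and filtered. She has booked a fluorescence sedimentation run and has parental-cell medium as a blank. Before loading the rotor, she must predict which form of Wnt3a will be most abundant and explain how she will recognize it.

A quick answer of "the afamin complex, because serum is present" would name the wrong majority species. The half hour at 56 °C weakens the serum's capacity to form that complex. She should predict a diminished 7.0 S peak, almost no monomer, and mainly high-molecular-weight Wnt3a, beginning with a probable trimer near 9.6 S. Heating tips a balance in which assemblies already contribute roughly half the fluorescence.

The size of the change is uncertain for any given lot. She should therefore condition fresh media side by side, using the heated serum, its unheated counterpart, and heated serum with purified afamin added. The last two should give stronger 7 S peaks.

Each sample is spun as collected at 42,000 rpm and 20 °C. After fitting c(s) and correcting for viscosity and density, she should compare integrated shares, because a narrow peak can be tallest without holding the most protein. Her blank identifies the 4.2 S background.

The assemblies are probably still functional. Reporter output per blank-corrected fluorescence tests their activity, while co-culture with cells releasing the Frizzled8 cysteine-rich domain tests whether they dissociate.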